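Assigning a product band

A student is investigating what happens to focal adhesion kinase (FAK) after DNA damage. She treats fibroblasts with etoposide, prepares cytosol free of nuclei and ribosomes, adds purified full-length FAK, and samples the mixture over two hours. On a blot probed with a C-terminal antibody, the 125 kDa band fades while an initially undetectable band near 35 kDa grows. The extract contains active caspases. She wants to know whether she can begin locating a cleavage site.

First ask whether the sample could make the small protein without its parent. Living cells can: DNA damage may induce FAK-related non-kinase (FRNK), a separately transcribed C-terminal portion of FAK, while FAK itself is independently lost. The resulting blot mimics cleavage.

This mixture has neither nuclei nor ribosomes, so a band that grows during incubation must come from existing protein. The student should read it as a fragment and proceed. She can confirm caspase dependence with QVD-OPh, replace candidate aspartates with alanine, and test each purified mutant for resistance in the extract.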